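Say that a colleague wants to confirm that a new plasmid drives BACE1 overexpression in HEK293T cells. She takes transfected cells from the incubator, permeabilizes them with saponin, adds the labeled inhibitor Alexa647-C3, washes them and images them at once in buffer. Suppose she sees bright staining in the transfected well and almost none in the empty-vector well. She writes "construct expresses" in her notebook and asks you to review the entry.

Her conclusion is sound. The point a reviewer should consider is whether this particular conjugate suits this particular preparation, because the dye on C3 affects its binding. The Alexa647 version is more than a hundred times weaker than the Alexa488 and Alexa568 versions. It also does not stain cells that have first been fixed with paraformaldehyde. Had she been working with fixed coverslips, she could have seen a dark well and wrongly blamed the plasmid, and the advice would have been to use one of those other two dyes.

Her cells went from the incubator through saponin to the microscope without meeting any fixative. Alexa647-C3 stains overexpressed BACE1 in saponin-permeabilized HEK293T cells, as it does in live ones, so it is an appropriate reagent for her question.

The images can therefore be read in the ordinary way, by comparing the transfected well with the empty-vector well. Bright staining in the first and little in the second shows that the construct produces BACE1. Approve the entry and let her start using the plasmid.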